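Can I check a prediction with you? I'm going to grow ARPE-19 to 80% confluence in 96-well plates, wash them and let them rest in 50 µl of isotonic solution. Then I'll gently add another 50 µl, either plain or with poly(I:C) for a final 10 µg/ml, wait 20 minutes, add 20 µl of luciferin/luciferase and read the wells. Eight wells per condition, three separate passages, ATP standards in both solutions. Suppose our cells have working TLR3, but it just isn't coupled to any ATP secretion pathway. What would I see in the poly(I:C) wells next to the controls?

I first think about how a luciferase assay behaves in a tube, where the ATP simply waits to be measured. A living ARPE-19 layer differs because washing and pipetting can make it release ATP, while surface enzymes break that ATP down. Both additions could therefore raise the reading, especially the luciferase addition just before measurement. However, both groups get the same volumes and handling. For a difference to arise, poly(I:C) would have to alter the physical stimulus, and 10 µg/ml is only roughly 30 µM in nucleotide units, far too little to change osmolarity or viscosity meaningfully.

Next I wonder whether the poly(I:C) preparation could affect the light reaction or carry a trace of ATP. The polymer is not a luciferase substrate, and there is too little to tie up much of the reagent's magnesium. More decisively, the standards in both solutions would reveal contamination as a raised blank and interference as a changed slope, so reading each group against its own curve handles this.

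That leaves leakage from injured cells, which needs no secretion pathway. Cells contain so much ATP that even slight lysis could matter, and working TLR3 can promote cell death. But naked poly(I:C) must be taken up and signal, and any resulting death generally takes hours. At this dose, with no transfection reagent and only 20 minutes of exposure, I don't expect extra membrane damage.

I would expect the poly(I:C) wells to read about the same as the controls. Both should show a measurable ATP background from basal release and handling, with some scatter between wells and passages, but no consistent increase with treatment.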